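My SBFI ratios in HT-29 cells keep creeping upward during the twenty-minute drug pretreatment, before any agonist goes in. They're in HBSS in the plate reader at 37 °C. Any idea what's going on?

My best bet is dye leaking into the sodium-rich HBSS, which happens readily at 37 °C. Run one plate with buffer, vehicle and drug, including dye-free wells, and inspect 340 and 380 nm separately.

1. If it's leakage, fresh warm buffer at twenty minutes will bring the ratio down, and the removed buffer will fluoresce. Add 1 to 2.5 mM probenecid throughout, checking that it spares your agonist response, or work at room temperature.
2. If the creep levels off, the plate is probably still warming or the dye is still de-esterifying. Allow 20 to 30 minutes after washing, with the last 15 in the reader.
3. If your HBSS contains bicarbonate without HEPES, it may be turning alkaline. Check the final pH, and add 20 mM HEPES at pH 7.4.
4. If only drug wells rise, suspect the compound. A signal in dye-free wells means fluorescence, while its absence suggests real sodium loading, so try a lower dose.
5. If wells read only at the start and finish drift less, reduce the flashes and read once a minute.

A small residual drift is workable if it's equal across conditions. Normalise to the last two minutes before the agonist and subtract time-matched wells given the same pretreatment without agonist.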